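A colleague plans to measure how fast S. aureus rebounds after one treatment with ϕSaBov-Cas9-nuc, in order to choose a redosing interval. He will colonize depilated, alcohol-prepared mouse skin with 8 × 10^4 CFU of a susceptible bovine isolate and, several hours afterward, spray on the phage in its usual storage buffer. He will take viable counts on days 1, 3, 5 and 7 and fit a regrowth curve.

A rebound can be timed only after a decline, and this plan shouldn't be expected to produce one. Delivered as a liquid spray, the phage leaves day 1 counts no detectably lower, even at a multiplicity of infection of 500. He could mistake bacteria that never left for bacteria that returned overnight. Evaporation probably interferes with their expression of Cas9, although that part is inference.

That same multiplicity does reduce counts when swabbed on in hydrogel. He should therefore work 4 × 10^7 particles per site into Dynarex hydrogel, and follow a parallel group given non-targeting phage in that gel at every sampling time. He should also log how long the sites stay wet alongside the broth killing time.

Before fitting anything, he needs to confirm a gap between the groups at 24 hours. Rebound is then the closing of that gap. Any later dose will need its own check, since the gel's advantage can't be taken for granted on long-colonized skin.

I recommend proceeding once swabbed hydrogel replaces the spray.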